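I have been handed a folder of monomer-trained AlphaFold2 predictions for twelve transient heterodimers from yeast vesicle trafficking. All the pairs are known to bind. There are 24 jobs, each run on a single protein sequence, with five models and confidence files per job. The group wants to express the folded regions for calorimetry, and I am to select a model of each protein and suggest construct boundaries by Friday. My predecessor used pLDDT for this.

Is there any reason to distrust pLDDT here? I would hesitate if I were judging two chains docked together by the monomer network. Both chains can fold well while sitting in the wrong arrangement, often barely touching. In that setting, interface energy after constrained relaxation tends to separate right poses from wrong ones better than confidence does, although labs report mixed results and I would need to check it on solved complexes.

But each of these jobs contained one sequence. Nothing was docked, so there is no pose to get wrong and no interface to score. My question is which parts of each chain are confidently predicted, and pLDDT was built to answer that.

I will proceed as usual. For each protein I will take the model with the highest mean pLDDT, plot the values by residue, and use the PAE map to identify domains. I will place boundaries in low-confidence stretches outside those domains, leaving helices, strands and any known binding motifs intact. Small expression tests will show which constructs are soluble.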